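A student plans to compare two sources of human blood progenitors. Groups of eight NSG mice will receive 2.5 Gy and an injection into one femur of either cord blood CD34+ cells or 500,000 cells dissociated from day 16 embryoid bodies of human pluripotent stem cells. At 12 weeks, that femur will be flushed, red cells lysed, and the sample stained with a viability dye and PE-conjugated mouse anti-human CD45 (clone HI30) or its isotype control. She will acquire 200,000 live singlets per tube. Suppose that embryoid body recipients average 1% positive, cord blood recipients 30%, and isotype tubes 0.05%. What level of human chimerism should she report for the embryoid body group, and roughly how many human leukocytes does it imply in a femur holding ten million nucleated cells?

She should report about 1% human CD45+ chimerism in the injected femur at 12 weeks, or 0.95% after subtracting background. That corresponds to roughly 100,000 human leukocytes among ten million nucleated cells, about one thirtieth of the cord blood level.

With mouse cells so abundant, it is reasonable to ask whether antibody binding to them could account for a signal this small. That would require about one mouse cell in a hundred to stain positive. HI30 recognises human CD45 and does not cross-react with mouse CD45, so specific binding is not a plausible source. Fc receptor binding, general stickiness and autofluorescence would also appear in the isotype tubes, which show only 0.05%, and the viability dye excludes the dead cells that bind antibody most indiscriminately. The signal is twenty times background, so even a background twice that measured would leave 0.9%.

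The counts are also ample. Each tube gives about 2,000 positive events against about 100 with the isotype, making the counting error roughly 2% of the measured value. Variation among mice will be much larger, so she should show all eight values with their mean and spread.

The absolute number follows directly: 0.0095 × 10,000,000 = 95,000 cells. The embryoid body recipients have low but clearly measurable human engraftment in that femur.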